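A sea urchin embryo has a narrow ciliated band, confined by two signals, BMP and Nodal. A little Smad6 mRNA inhibits BMP, and band identity spreads to one side. Slightly more also suppresses Nodal's targets, probably through related machinery, and it spreads all round. Anyone trusting the label "BMP inhibitor" would give BMP both territories.

My note from this is that a reagent's name lists only one of the things it may do.

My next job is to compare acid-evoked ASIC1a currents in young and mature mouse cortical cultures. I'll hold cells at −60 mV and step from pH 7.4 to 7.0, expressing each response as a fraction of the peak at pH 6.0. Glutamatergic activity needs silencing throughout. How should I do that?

Whatever I add will be trusted to remove one pathway and spare its neighbour. The glutamate receptors are my BMP, and ASIC1a is my Nodal. If the antagonist reaches both, I'll record pharmacology and call it native acid sensitivity. The embryo can't tell me the direction, which here happens to be upward: the customary DL-AP5 enlarges the pH 7.0 response but not the saturated peak, inflating my fraction. Nor can I borrow the remedy of titration, since lower doses aren't known to be inert.

The culprit is L-AP5, which potentiates ASIC1a as glutamate, aspartate, NMDA and AMPA do. I'll put 50 µM pure D-AP5 and 10 µM NBQX in every solution, match pH within 0.02 units afterwards, and confirm that ASIC blockade abolishes the current. If I move on to oxygen-glucose deprivation, even clean blockers can raise glutamate and worsen ASIC-dependent death, so I'll repeat each treatment with ASIC1a inhibited by 100 ng/mL psalmotoxin-1.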